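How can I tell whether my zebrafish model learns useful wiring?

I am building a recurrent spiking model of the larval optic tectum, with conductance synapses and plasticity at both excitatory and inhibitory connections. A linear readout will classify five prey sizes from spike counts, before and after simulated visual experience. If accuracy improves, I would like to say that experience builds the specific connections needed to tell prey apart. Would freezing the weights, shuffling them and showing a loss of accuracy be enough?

**Best answer:** No. Your most important comparison is a never-trained random network with the same final excitation/inhibition balance as the trained one.

In simulated integrate-and-fire networks classifying three stimuli near ceiling, with inputs that strongly favor plasticity, such a network recovers nearly all of the gain when training strengthens inhibition. Yet freezing and shuffling the trained weights drops decoding to chance, for reasons nobody has established. A collapse therefore shows only that you can break that network. Your five-size task may behave differently, so test it directly:

1. Calculate excitatory and inhibitory strength before and after training. Each is the mean peak conductance, including learned weights, times the decay time, times the absolute difference between resting and reversal potentials.
2. Divide inhibitory by excitatory strength to get the balance, g, at both times.
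3. Draw fresh random weights from your initial distribution. Multiply the inhibitory ones by final g divided by initial g, and keep plasticity off.
4. Present identical prey inputs to the initial, trained and matched networks. Fit a new readout for each, score held-out responses, and repeat across several seeds.
5. Compare the matched network's improvement over the initial network with the trained network's improvement.

If the matched network falls well short, also match the mean strength of each connection type, along with firing rates, irregularity and synchrony during stimulation. A gap that survives could come from the arrangement of the weights, their distribution or ongoing plasticity, so report it without assigning it to wiring alone.

If the matched network recovers most of the gain, you still won't know how the trained model works or why a shuffle breaks it. You will know that a network can get that much better without any learned connections. In that case, write that this portion of the improvement in prey discrimination does not require learned connectivity.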